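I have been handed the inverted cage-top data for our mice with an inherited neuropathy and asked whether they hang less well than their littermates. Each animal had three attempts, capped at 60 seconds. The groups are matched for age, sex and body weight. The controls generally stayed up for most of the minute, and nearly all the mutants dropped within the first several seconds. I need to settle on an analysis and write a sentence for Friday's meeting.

The mutants are already falling early. I would distrust this test if they had kept up with controls, because impaired mice can last by staying still, hooking their hind paws and wrapping their tails around the bars. That would call for scoring their holds and testing them on a thin rod. Here the grid has exposed the deficit, so the existing times will do. I will average each mouse's attempts, compare genotypes with a rank test that allows for ties at the cap, and report the difference as impaired hanging performance.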